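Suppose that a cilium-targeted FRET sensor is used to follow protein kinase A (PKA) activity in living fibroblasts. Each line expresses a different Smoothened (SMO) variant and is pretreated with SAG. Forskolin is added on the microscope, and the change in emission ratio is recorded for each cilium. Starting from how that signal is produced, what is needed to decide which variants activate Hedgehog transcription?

Pair the recordings with Gli1 mRNA measurements, with and without SAG, beside null and wild-type cells.

Forskolin raises cAMP, PKA phosphorylates the sensor, and the emission ratio shifts. A smaller shift therefore means less net sensor phosphorylation. Transcription lies further downstream, and nothing in that ratio measures it. Inferring activation needs the extra premise that every variant that suppresses the sensor also induces Gli1.

That premise fails for a stained ciliary VASP reporter in fibroblasts with inducible SMO. There, W622A/R632A/R633A suppresses the signal without inducing Gli1, whereas A635S is impaired in both respects.

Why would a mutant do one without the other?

Nobody knows. It might inhibit PKA enough for the reporter but too little for transcription, or it might disrupt another necessary step.

Results vary between labs, and your sensor is different, so test the relationship yourself. Match ciliary SMO levels, use an intermediate forskolin response that H89 blocks, and require SAG-treated wild type to differ from null. Then take suppression from the traces and activation from Gli1, and report both.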